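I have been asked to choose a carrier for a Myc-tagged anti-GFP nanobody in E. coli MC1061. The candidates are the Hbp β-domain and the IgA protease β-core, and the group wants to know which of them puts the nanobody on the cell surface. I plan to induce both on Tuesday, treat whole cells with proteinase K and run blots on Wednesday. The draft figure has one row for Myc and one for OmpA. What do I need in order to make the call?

A band can weaken in a whole-cell digest even when the protein belongs in the periplasm. With nanobody fusions to these carriers in MC1061, I should expect nearly half of SurA to go while OmpA hardly changes. A fusion can shrink by the same fraction and give no surface stain. The draft figure could therefore make an unproven carrier look like a partial success, and it needs a SurA row.

I will make two equal aliquots from each induced culture. One gets 100 µg/ml proteinase K for 30 minutes at 37 °C, and the other gets the same incubation in buffer. Both then get PMSF. I will measure Myc, OmpA and SurA from those very tubes and express each digested band as a fraction of its mock partner.

The important question is whether the fraction of fusion remaining is clearly smaller than the fraction of SurA remaining. I cannot borrow a background figure from another construct, because it varies with cargo. With the natural Hbp passenger, only about a fifth of SurA is lost.

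Next I will do anti-Myc immunofluorescence without permeabilizing the cells. A fusion that nearly vanishes and also stains passes, even if half of SurA goes too. One that merely tracks SurA and stays dark has not been shown to be displayed. I won't call it internal, since its tag could be hidden.

If SurA drops a lot, I will run uninduced cells alongside. The fusions might weaken the envelope, but my handling or the digest could be responsible. Less induction or milder digestion would be my first attempt at a cleaner background, with no guarantee of success.

I will recommend only a carrier whose fusion loss clearly beats SurA loss and whose cells stain.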